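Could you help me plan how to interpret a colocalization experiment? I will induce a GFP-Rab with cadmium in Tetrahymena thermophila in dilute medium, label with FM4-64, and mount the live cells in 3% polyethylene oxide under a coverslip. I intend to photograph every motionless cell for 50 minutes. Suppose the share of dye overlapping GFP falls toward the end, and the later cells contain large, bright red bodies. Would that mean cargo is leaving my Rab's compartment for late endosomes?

Most people would plot overlap against time and read the decline as maturation. However, Tetrahymena mounted this way can develop apparent multivesicular phagosomes that accumulate FM4-64. Qualitative evidence indicates that affected cells become more common as slides age, particularly in polyethylene oxide. If those bodies lack your Rab, their dye lowers the overlapping share and can mimic maturation.

Inspect the red channel, start imaging promptly, and record time since mounting. To separate slide age from time since labeling, mount half of a labeled culture and leave half swimming. At about 10, 30, 50 and 60 minutes, score 30–50 cells each on the aging slide and a fresh mount.

If the bodies are equally common in both, examine unlabeled, uninduced and polymer-free cells before calling them an artifact. If they increase only on the aging slide, you could select cells with few or none, though that is not proven to improve accuracy. Try replacing slides sooner first, and judge maturation from fresh mounts made at each chase time.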